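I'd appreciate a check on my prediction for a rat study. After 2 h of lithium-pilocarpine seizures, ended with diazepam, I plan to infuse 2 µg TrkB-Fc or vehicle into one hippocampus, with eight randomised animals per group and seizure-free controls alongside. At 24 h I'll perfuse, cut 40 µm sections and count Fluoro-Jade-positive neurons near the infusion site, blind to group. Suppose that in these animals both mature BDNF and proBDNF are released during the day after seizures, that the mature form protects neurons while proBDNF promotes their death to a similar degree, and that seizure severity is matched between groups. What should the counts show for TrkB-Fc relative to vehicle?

Released mature BDNF can bind neuronal TrkB, be cleared, or be captured by the infused decoy. Two micrograms of TrkB-Fc is roughly 10 pmol, against probably less than 1 pmol of BDNF in a hippocampus, so capture near the infusion should be substantial. Released proBDNF can engage p75 and sortilin, or be cleaved into mature BDNF, which is then captured too.

Because proBDNF contains the mature sequence, the decoy might also remove the death signal. With the two opposing effects similar in size, cancellation would require nearly equal neutralisation of both. However, the prodomain favours binding to p75 and sortilin, and TrkB prefers the mature form. Some precursor capture is plausible where the decoy is most concentrated, but this is more likely to shrink the difference than erase it.

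At the final step, dying neurons must remain present and stainable, which is expected at 24 hours. Two hours of seizures can nearly exhaust vulnerable populations such as hilar neurons, leaving little room for an increase there. A ceiling across all nearby subfields is less likely, so these are best counted separately, excluding the needle track.

The counts should therefore show more Fluoro-Jade-positive neurons with TrkB-Fc than with vehicle, because protection is preferentially removed while proBDNF signalling largely persists. The difference should be clearest in partly injured regions reached by the infusion, and seizure-free controls should show almost no labelling away from the track. The similar strengths of the two signals do not fix the size of the increase.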